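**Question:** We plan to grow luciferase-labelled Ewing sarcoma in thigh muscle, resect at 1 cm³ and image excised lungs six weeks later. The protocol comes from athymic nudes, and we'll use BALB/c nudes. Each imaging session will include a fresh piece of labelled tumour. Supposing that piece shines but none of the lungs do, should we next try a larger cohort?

**Best answer:** Most people would blame the luciferin or camera, but your glowing tumour piece would show that both work.

I'd look at what a positive requires. You want to know whether something is present, yet you count it only once it has also grown. Whenever detection demands an additional achievement, real cases that fall short are recorded as absent. Immunologists meet this when T cells recognise normal tissue and discharge their granules but make hardly any of the cytokine being measured, probably because that takes stronger stimulation.

Here the additional achievement is a deposit big enough to image, and your host may affect that. You could conclude that the tumour doesn't spread, then spend more mice on an endpoint that misses it.

Ewing cells that give luminescent lungs in athymic nudes can give none in BALB/c nudes, even with micrometastases in roughly 60% of untreated animals. Slower growth probably explains the smaller lesions, and incidence isn't evidently lower. Experience varies between labs, so test this in about ten untreated mice.

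Fix every lung after imaging, read evenly spaced H&E sections, and confirm doubtful foci with a human tumour marker. Make histology your primary endpoint from the outset, and let its incidence determine the size of any further cohort.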